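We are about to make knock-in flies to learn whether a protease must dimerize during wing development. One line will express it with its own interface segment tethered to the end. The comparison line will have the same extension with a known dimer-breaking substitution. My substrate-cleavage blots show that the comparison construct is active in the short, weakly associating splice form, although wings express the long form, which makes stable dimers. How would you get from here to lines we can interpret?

A tethered segment is so concentrated beside its intact binding site that even a dimer-breaking substitution can leave it fully inhibitory. Your long form may bind the extension more firmly too, silencing both lines and hiding any wing difference.

Before injecting, scramble the segment, preserving composition and linker while displacing its contact residues. Repeat the blots with equal amounts of unfused, native-extension and scrambled long form under wing-like conditions. Evidence across proteins is lacking, so proceed only if the native extension inhibits and the scramble matches unfused protease. Use that scramble for your comparison line.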